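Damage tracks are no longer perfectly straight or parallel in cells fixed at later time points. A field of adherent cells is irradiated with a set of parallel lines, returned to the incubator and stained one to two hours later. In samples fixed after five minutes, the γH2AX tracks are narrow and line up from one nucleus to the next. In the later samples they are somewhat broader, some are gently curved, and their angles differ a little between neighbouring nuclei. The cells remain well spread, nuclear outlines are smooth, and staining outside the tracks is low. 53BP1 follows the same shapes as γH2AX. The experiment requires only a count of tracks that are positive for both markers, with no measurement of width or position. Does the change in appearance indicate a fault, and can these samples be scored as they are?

The change does not indicate a fault, and the samples can be scored as they are. Over one to two hours, cells migrate and nuclei rotate, so tracks lose their common alignment. Chromatin movement and decompaction, together with spreading of γH2AX, account for the curvature and broadening. Smooth nuclei, low background and matching 53BP1 all fit a normal response.

Identify each track in the γH2AX channel, then score whether 53BP1 is enriched along it, using the same criteria throughout. Count a curved or locally interrupted track once. If counting is automated, use a mask drawn from the γH2AX signal, since straight regions placed at the original laser coordinates would miss tracks that have moved.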